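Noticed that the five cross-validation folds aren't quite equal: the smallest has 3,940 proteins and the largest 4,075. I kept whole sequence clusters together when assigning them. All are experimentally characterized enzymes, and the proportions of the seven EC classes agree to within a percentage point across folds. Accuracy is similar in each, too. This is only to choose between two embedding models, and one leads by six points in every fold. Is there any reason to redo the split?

No, keep the split. Your largest and smallest folds differ by only about 3%, which is normal when whole clusters stay together, and keeping them together matters much more than getting equal counts. With both models evaluated on the same folds, that size difference cannot explain a six-point lead in all five.

Choose the leading model, report the per-fold scores and mean difference, and save the fold assignments for later comparisons. You can then train the final classifier on the full dataset.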